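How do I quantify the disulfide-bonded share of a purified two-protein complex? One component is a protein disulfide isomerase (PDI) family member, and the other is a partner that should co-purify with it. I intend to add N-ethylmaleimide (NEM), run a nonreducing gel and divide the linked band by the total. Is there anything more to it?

That calculation tells you the least that could be bonded. The distinction can be large: human Ero1–PDI purifies at about 1:1 but runs only some 15% linked after NEM. With alanine in place of PDI's Cys400, it runs some 90% linked. Cys400 is a resolving cysteine, meaning that it releases disulfide-linked partners. Your pair may behave differently, so check it as follows.

First, run the same amount of complex in two lanes, one reduced and one NEM-treated without reductant. The reduced lane estimates the partner ratio, once you allow for protein size. If the linked band in the other lane explains the associated protein, your usual method is fine. A large shortfall needs following up, because it could reflect either noncovalent association or lost bonds. By existing accounts, blocking harder or longer does not close the gap for Ero1–PDI.

Second, make a separate alanine mutant for each resolving cysteine in your isomerase. If the partner is Ero1, you can co-express ERp57 as a precaution against misfolding.

Third, incubate wild-type and mutant complexes side by side in 20 mM NEM for 10 minutes at room temperature. Add nonreducing SDS buffer and give them 5 minutes at 95°C before loading.

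Fourth, look at band position before intensity. Use the mutant whose linked species runs with the wild-type one. For example, PDI C56A gives no normal-looking complex with either human Ero1 isoform, whereas C400A works with both. A big gain in linkage points to the cysteine you removed. It does not reveal the wild-type fraction, since you may have stabilized an otherwise fleeting bond.

If mutagenesis is out of reach, start by quenching with acid and then alkylating in denaturant. Treat this as an experiment that may not help, and judge it against your normal preparation.

In your write-up, give the wild-type number as "no less than X% bonded," with the partner ratio and any mutant number listed next to it.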